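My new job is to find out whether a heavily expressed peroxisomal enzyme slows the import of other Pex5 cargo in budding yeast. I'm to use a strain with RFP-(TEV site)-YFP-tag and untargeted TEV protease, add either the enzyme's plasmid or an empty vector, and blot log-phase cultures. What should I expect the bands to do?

My first guess is more cleavage with the competitor, since the reporter waits longer outside. But that treats the reaction as a clock that stops on entry. If the catalyst comes in clinging to its target, the clock keeps running, and short and long waits read much alike.

Peroxisomes don't make their cargo unfold, so TEV probably does come in and cut. I should therefore expect a muted shift, possibly none, even if competition is real. I can't predict its size, but I could easily report spare import capacity that isn't there.

The red fragment keeps a better record, because it's left outside only when the cut comes first. I'll image both strains by confocal across a hundredfold protease range, with a no-protease control, and compare them at one dose giving both diffuse and punctate RFP. Using YFP to outline peroxisomes, I'll measure their RFP brightness relative to the cytosol, background subtracted, and allow for any change in their volume. If the enzyme delays import, that ratio should fall, even with unchanged bands.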